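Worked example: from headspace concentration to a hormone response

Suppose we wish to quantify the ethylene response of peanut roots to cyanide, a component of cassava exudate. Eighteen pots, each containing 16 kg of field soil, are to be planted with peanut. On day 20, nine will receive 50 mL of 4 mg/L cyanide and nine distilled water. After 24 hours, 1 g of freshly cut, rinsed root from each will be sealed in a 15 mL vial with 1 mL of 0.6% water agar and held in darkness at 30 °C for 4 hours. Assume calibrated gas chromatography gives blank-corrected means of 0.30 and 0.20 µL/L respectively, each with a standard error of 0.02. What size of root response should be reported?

Ethylene released by the root accumulates in the sealed vial, so production is concentration multiplied by gas volume, divided by root mass and time. Root and agar occupy about 1 mL each, leaving 13 mL of headspace. Since 1 µL/L equals 1 nL/mL, treated roots produce 0.30 × 13 ÷ 4 ≈ 0.98 nL per gram per hour, and controls produce 0.65.

Could soil microbes have made the extra ethylene by converting cyanide into amino acids? The dose is only 0.2 mg per pot, averaging roughly 0.5 nmol per gram of soil. Even complete conversion would add very little to the amino acids already available from soil and roots, and rinsing removes most soil before gas collection begins. That route is too small to matter. Cutting also releases ethylene, but both groups are cut alike.

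The concentration difference is 0.10 µL/L, about 3.5 times its standard error of √(0.02² + 0.02²) ≈ 0.028. Report that cyanide increased root ethylene production by about 50%, or 0.33 ± 0.09 nL per gram fresh weight per hour (difference ± SE, nine pots per group).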